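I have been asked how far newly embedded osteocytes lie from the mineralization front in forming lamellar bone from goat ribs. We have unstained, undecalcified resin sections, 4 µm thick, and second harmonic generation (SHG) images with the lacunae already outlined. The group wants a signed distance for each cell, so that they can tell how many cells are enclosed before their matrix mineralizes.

Every distance depends on where I put the front. The SHG edge is tempting, but I should expect deep, unmineralized osteoid to outshine mature bone despite having far fewer fibrils. Its molecules seem already ordered, and mineral may dim the bone. Tracing that edge would shift the front outward by roughly 8 µm and assign cells in osteoid to mineralized bone. I cannot subtract a constant, because the band varies and is sometimes missing.

So I need calcium and phosphorus maps of these very sections. Even the next section would differ too much. I will register each map to its SHG image using lacunae within the bone, since the outer edges need not correspond. The bordering band with SHG but little or no mineral is provisionally deep osteoid.

I will then measure distances from the calcium boundary, reporting cells within the roughly 10 µm mineralization gradient separately. Evidence for the brightness ordering is thin, so I will check it on each goat's overlays.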